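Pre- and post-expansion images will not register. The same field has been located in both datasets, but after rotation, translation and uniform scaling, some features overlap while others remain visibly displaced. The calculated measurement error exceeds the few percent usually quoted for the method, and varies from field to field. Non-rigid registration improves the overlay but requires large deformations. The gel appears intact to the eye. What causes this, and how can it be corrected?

The likeliest cause is uneven expansion from incomplete homogenisation. Structures that remain mechanically connected resist swelling and distort their surroundings, even in a gel that looks intact. Non-rigid registration measures this distortion but does not repair the specimen.

Plot the residual displacements to separate the possibilities. Errors concentrated around dense structures suggest poor homogenisation. Use fresh proteinase K at about 8 U/mL overnight, raising the temperature to 37 to 50 °C for tough material, or extend SDS denaturation at 95 °C. Collagen-rich tissue may also need collagenase.

If errors persist on one type of structure, it may expand more or less than its surroundings, probably because of its composition. No single scale will then fit everything. Measure that structure before and after expansion, and report its own factor alongside the gel's.

A smooth stretch or shear, largely removed by an affine fit, suggests mounting strain or drift. Wash in water until the size is stable, float the gel onto poly-lysine glass without dragging it, and keep it humid. Distortion near edges or bubbles points to poor polymerisation, which calls for fresh APS, a sealed chamber and thorough monomer infiltration on ice.

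If features appear or vanish between images, suspect mismatched optical sections or tilt. Check this first because it needs no new sample: register the stacks in 3D, or compare projections of the same biological depth, after blurring the expanded data to matching resolution.

Validate the revised protocol on several fields, aiming for an RMS error of about 1 to 4% of measurement length. From existing gels, measure only regions that pass a similarity fit.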